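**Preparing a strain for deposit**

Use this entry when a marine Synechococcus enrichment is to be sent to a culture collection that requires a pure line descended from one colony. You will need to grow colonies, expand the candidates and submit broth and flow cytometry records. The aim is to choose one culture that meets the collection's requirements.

Pour-plate picks often stay contaminated, so try this procedure, which purifies some strains.

1. Seed 0.3% Pro99 agarose with 100,000 Henriciella/mL to support growth.
2. Overlay a 0.2 µm polyethersulfone filter to keep these helpers out of picks.
3. Spot 10 µL volumes at 125 cyanobacteria/mL, making single-cell origins likely.
4. Dry completely, seal and allow four to six weeks, as colonies grow slowly.
5. Screen many picks by broth and flow cytometry, since broth misses some bacteria.
6. Replate impure picks, because repeating can work. Deposit a line that still tests clean after scale-up.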